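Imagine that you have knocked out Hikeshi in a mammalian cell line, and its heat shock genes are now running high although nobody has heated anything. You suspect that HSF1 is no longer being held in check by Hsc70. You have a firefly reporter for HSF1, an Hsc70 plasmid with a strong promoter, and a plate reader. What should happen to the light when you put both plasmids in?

The gene you deleted encodes Hsc70's ride into the nucleus. However much chaperone you make, most stays outside, while HSF1 sits inside. So expect the light to go up. Why up? Luciferase is an unstable cytoplasmic client, and the stranded chaperone may prolong its working life. That mechanism is untested, and the direction rests on one cell type, so check yours. To ask about repression, attach a classical nuclear localization signal, titrate that construct beside the plain one, and look for light and HSF1 target transcripts falling together.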